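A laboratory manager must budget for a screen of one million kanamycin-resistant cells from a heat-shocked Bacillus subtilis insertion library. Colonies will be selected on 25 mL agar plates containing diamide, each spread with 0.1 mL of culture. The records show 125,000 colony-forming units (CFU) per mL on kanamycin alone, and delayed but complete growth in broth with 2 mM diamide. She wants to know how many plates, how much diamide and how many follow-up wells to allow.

The reagent and follow-up budgets depend on the plate concentration, so first consider what the broth curve measures.

Diamide is consumed when it oxidizes thiols. If n cells per unit volume each remove it at rate q, a starting concentration C clears in roughly t = C/(nq). A dense culture can thus wait out a dose at which none of its cells could divide.

On agar, a lone cell removes very little, and diffusion replaces that loss. It must divide at close to the poured concentration. This explanation is likely but unproven, and heat shock and antibiotic may contribute. In practice, the plate dose can be about tenfold lower, so budgeting at 2 mM probably buys ten times the reagent and no colonies.

1. Measure the plate dose. Spread the actual heat-shocked inoculum on fresh kanamycin agar at 0, 50, 100, 200, 300 and 400 µM, with replicates. Take the level giving isolated colonies free of satellites at 40 hours. Close spacing matters because half the right level can let weak cells through and twice it can stop everything. If only controls grow, test lower levels instead of incubating longer.
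2. Calculate plates as target cells divided by (CFU/mL × mL spread). Here, 1,000,000/(125,000 × 0.1) = 80. Some cells are siblings, so independent insertions will be fewer than a million.
3. Calculate diamide as concentration × agar volume × molar mass. If the pilot supports 200 µM, this is 0.0002 mol/L × 2 L × 172.2 g/mol, or about 69 mg.
4. Estimate candidates as 80y, where y is the pilot's colonies per plate at the chosen dose. Each needs a liquid retest, because most will match the parent.
5. Reserve three parental wells per 96-well plate, giving at least 80y/93 microplates, rounded up. At 200 µL of 2 mM diamide per well, each takes about 7 mg.

Finally, add an allowance for the pilot, insertion mapping and confirmation of clean deletions at several doses.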